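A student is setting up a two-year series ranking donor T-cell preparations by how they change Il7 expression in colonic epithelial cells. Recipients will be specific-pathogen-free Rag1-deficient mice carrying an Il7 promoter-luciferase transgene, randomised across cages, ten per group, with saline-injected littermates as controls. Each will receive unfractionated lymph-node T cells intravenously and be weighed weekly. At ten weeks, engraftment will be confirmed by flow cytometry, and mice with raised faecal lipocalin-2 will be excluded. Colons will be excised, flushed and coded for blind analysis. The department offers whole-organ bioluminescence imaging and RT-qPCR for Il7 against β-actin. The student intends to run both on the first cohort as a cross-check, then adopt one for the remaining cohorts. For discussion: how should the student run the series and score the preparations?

The quantity to be ranked is Il7 expression in epithelial cells, so each assay must be judged by what else could move its signal. Colitis is one candidate, but unfractionated lymph-node cells include regulatory T cells, and weights and lipocalin-2 should reveal inflammation. Exclusions ought therefore to be few. Failed transfer is covered by flow cytometry, and cage differences in microbiota by randomisation.

A less visible problem is the amount of epithelium. Light from a whole colon reflects the output per cell multiplied by the number of expressing cells. Rag1-deficient mice have an altered epithelial steady state, and restoring T cells can change proliferation, survival and crypt length without causing colitis. A preparation that reduced epithelial cell numbers by a third could lower the light by roughly as much while leaving transcription in each cell untouched. Engraftment, weight and lipocalin-2 would all look satisfactory, and saline controls would simply supply the misleading baseline. Luciferin delivery and tissue absorption add further variation.

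RT-qPCR against β-actin largely cancels differences in tissue quantity and measures the endogenous transcript. On whole colon, however, it remains sensitive to composition. Incoming lymphocytes and muscle contribute β-actin, while stromal and lymphatic cells contribute their own Il7. Less epithelium could therefore lower both readouts together, so agreement in the first cohort would not establish that the more convenient imaging method measures the right thing. Disagreement, equally, would not mean that the PCR had failed. Separating the epithelium before extraction removes most of this ambiguity.

The student should keep the animal design and adopt RT-qPCR for the whole series, with one change: extract RNA from EDTA-released, EpCAM-positive, CD45-negative epithelial cells, beginning with the first cohort. Preparations should be scored by normalised Il7 relative to their own cohort's saline littermates. It is quite likely that imaging would mix epithelial abundance with expression, although how far that would reorder the preparations is uncertain.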